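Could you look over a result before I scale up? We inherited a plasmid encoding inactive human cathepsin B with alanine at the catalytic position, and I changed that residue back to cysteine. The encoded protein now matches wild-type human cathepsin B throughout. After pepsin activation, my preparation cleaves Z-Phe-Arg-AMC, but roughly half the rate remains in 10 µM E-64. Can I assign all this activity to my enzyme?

No, you should treat the resistant activity as suspect. Genuine activity can resist E-64 when the cysteine is restored in a naturally inactive paralog, whose other substitutions may disturb inhibitor binding. Your protein matches the wild type throughout, so it has no such substitutions. The usual requirement for near-complete inhibition applies.

Prepare fresh E-64 and preincubate the activated enzyme with 10 µM inhibitor for fifteen minutes in assay buffer containing 2 mM DTT. Keep the inhibitor in large excess over enzyme, and hold a vehicle control equally long. Add 25 µM substrate and measure initial slopes. Subtract the substrate blank from each, then divide the inhibited slope by the vehicle slope. Expect a value close to zero.

Run commercial cathepsin B and a pepsin-only mock alongside. If the commercial enzyme also resists, troubleshoot the inhibitor and assay. If the mock cleaves substrate, examine the activation reagents. If only your preparation resists, suspect a contaminating protease and purify further. Scale up once E-64 removes essentially all the activity.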